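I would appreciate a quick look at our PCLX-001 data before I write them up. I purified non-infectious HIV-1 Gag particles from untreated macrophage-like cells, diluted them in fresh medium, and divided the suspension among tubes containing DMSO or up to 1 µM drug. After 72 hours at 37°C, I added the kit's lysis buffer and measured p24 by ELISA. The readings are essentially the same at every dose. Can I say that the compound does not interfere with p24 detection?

The drug met your particles only after they had been purified, in tubes containing no cells. Every tube therefore began with the same amount of Gag, and none could gain more.

Total p24 needs caution when living, Gag-producing cells receive a myristoylation inhibitor. They can apparently release unassembled, soluble Gag, which raises the ELISA signal while particle production falls, so pellets must be measured separately. Your tubes have no such source, and your question concerns antigen detection alone. The direct ELISA comparison is the right test, and pelleting would add nothing.

Analyze it as an ordinary interference check. Confirm that DMSO was matched and that the readings lie within the standard curve. For each dose, calculate recovery as 100 × p24 with drug ÷ p24 with vehicle. Compare the replicate recoveries with your laboratory's acceptance range, commonly 80 to 120%, and look for any trend with dose.

If they pass, report that PCLX-001 did not measurably interfere with p24 detection at up to 1 µM under these conditions.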